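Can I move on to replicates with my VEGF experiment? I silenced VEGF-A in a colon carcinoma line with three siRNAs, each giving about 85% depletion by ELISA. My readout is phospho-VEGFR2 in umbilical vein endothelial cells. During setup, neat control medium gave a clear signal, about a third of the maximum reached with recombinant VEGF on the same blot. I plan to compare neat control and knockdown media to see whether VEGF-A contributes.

Yes, go ahead and compare them neat. Full-strength medium causes trouble when it pushes the responding cells onto their plateau, because the ligand left after knockdown can then sustain nearly the whole response. In that situation, both media have to be diluted before a difference becomes visible.

Your control medium reaches only about a third of what the same cells can do with recombinant VEGF. The receptor response is already submaximal, so losing most of the ligand responsible should lower it visibly. Diluting would just move a usable signal towards background.

Prepare independent batches with the same cell density, volume and conditioning time as your setup batch. Treat starved endothelial cells with control medium, each knockdown medium and unconditioned medium, then lyse them all at the same early time. Normalise phospho-VEGFR2 to total receptor.

If the signal drops, add recombinant VEGF-A back to the control concentration and check that it recovers. A neutralising antibody gives you an independent test. If the signal does not drop, saturation would be a poor explanation.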